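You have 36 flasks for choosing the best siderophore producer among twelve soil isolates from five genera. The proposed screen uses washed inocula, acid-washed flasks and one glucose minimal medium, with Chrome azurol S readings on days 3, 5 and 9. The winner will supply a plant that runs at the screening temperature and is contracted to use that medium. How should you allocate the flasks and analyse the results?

Model answer: Stray iron could repress production, but washing both cells and flasks addresses that.

Unrelated organisms are being compared under one condition, which favours those that it happens to suit. A strong siderophore producer can even test negative on glucose, so a general search would need parallel succinate cultures. However, this misleads only when the ranking is applied beyond the condition tested. Here the plant must use the screening medium, and an isolate that excels only on succinate would be of no use to it.

I would therefore grow three independent glucose cultures per isolate, sampling each on all three days. I would convert the readings to desferrioxamine equivalents, rank isolates by their highest mean titer, and treat close values as ties.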